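A fit cannot revise a structure that you impose on it. It can only distort the things that you let it estimate.

In an enzyme crystal, newly formed product can retain its just-reacted position. Model it in the relaxed position adopted by product soaked in from outside, and some electron density goes unexplained, inviting you to build an intermediate that doesn't exist.

Similarly, when arteries are probed with a force microscope, a model that takes a sugary coat for granted finds one even on bare spots. It accommodates them by making the coat short and the cell stiff. In each case an assumption turns into an apparent measurement.

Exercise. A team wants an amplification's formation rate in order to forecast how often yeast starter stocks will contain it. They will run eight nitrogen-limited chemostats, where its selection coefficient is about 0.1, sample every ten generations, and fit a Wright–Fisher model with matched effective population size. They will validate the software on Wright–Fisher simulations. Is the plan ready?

Solution. The imposed structure, equivalent to the product's position or the ever-present coat, is growth in discrete generations without nutrient dependence or start-up. The formation rate bends to accommodate it. At this selection strength, expect a correct selection coefficient but a three- to fivefold overestimate of the rate, and hence an unduly gloomy forecast. The validation shares the assumption and cannot reveal this.

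Artery measurements can be sorted into those that suit the model and those that don't. Here every vessel departs from it, so the analysis must change. Infer the rate with a simulator of nutrient use, division, washout and mutation that starts at inoculation. Alternatively, fit Wright–Fisher to that simulator's output at known, realistic parameters, and divide the experimental rate by the measured overestimate before forecasting.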